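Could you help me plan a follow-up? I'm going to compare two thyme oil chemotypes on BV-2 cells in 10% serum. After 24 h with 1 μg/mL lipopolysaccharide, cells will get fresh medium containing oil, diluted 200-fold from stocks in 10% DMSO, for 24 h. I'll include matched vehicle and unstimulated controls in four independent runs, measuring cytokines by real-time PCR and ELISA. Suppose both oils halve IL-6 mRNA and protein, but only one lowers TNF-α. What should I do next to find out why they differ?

Let's follow the oil first. Diluting 10% DMSO 200-fold leaves 0.05%, well below levels that usually trouble BV-2 cells. It is also matched throughout, so we can dismiss it as the explanation.

The terpenes can separate from a mostly aqueous stock, bind serum or plastic, or evaporate, and chemotypes may lose different fractions. Equal IL-6 suppression suggests both reach the cells, but if that response has plateaued, a severalfold exposure difference could still decide whether TNF-α falls.

Now we follow the cytokine. TNF-α peaks early after lipopolysaccharide, so we discard that first wave with the medium and measure the later output. That output passes through transcription, translation and shedding by ADAM17 before reaching our ELISA. If message and protein both fall, we look at transcription or message stability. If only secreted protein falls, we look for reduced translation or TNF-α left on the cells. Simple cell loss would not readily halve normalised IL-6 mRNA.

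The likeliest explanation is that the oils' constituents differ in activity or potency. We should profile both by GC-MS, including medium at the start and end, then run dose responses of each oil and its main constituents at matching concentrations, with viability alongside. Adding the candidate constituent to the oil that spares TNF-α tests whether it transfers the effect. Sampling at roughly 2, 6 and 24 hours after the medium change then tells us whether to pursue NF-κB, p38-dependent message stability or shedding.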